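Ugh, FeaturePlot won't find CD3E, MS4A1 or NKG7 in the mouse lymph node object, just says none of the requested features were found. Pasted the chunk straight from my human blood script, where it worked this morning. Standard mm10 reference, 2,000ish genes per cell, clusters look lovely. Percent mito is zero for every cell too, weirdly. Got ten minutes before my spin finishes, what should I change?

Your script uses human gene symbols, and matching is case sensitive. With obj as your object name, run FeaturePlot(obj, features = c("Cd3e", "Ms4a1", "Nkg7")).

The zero mito has the same cause, since mouse uses a lowercase prefix. Run obj[["percent.mt"]] <- PercentageFeatureSet(obj, pattern = "^mt-"), then VlnPlot(obj, "percent.mt"). If either still fails, check head(rownames(obj)) for Ensembl IDs or prefixes, and make sure the default assay is RNA.

After your spin, redo the mito filter, because it won't have removed anything. A cutoff of 5 to 10% is usual for lymph node, guided by the violin plot, then rerun from normalisation. Check any other pasted gene lists too, especially Seurat's cell cycle genes, which are human.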